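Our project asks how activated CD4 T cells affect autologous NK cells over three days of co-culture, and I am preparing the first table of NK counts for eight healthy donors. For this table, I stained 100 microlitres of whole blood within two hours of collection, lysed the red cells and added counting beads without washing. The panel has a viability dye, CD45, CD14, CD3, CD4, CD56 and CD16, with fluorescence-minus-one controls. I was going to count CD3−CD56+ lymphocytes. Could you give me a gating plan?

Your CD3−CD56+ gate is the right one for this table. It becomes unreliable after NK cells have been cultured in direct contact with activated T cells, when they can acquire CD3 and stain dimly for CD4. These tubes contain freshly drawn blood that never went into culture, so you can proceed conventionally.

1. Check compensation with single-stained controls, and plot events against time to remove any stretches of unstable flow.
2. Gate the counting beads separately, before any cell gates remove them. Make sure the acquisition threshold has not cut them off.
3. For the cells, select singlets by forward scatter area and height, and exclude events that took up the viability dye.
4. Draw a lymphocyte gate around CD45-bright events with low side scatter, and remove CD14+ monocytes.
5. Plot CD3 against CD56 and select CD3−CD56+ cells. Place the CD3 boundary in the gap between the negative cells and the T cells, and use the fluorescence-minus-one control to help with the CD56 boundary. Leave CD3+CD56+ events out, because in fresh blood these are mainly true T cells that express CD56.
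6. Plot CD56 against CD16 within the NK gate if you want subsets. Most cells should be CD56-dim and CD16-positive, with a smaller CD56-bright population carrying little or no CD16.
7. Calculate NK cells per microlitre as (NK events/bead events) × (beads added/100), since you stained 100 microlitres. Calculate their frequency as 100 × (NK events/live lymphocyte events).
8. Use the same gate sequence for all eight donors, inspect each set of plots, and report individual values with the median and range.

You do not need a tracking dye or a wider CD3 boundary for these samples. Widening it would only risk counting T cells as NK cells. Revisit the gate when you come to analyse cells harvested from the mixed cultures.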